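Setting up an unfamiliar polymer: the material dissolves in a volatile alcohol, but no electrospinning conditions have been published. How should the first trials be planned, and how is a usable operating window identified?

Find the concentration first, since it largely decides whether fibers form. Make small batches at 5, 10, 15 and 20% w/v, going lower for very high molecular weights. Start with a blunt 21 gauge needle, 15 cm and 1 mL/h under extraction, raising the voltage from 8 kV until the jet steadies. Check brief collections on slides under a microscope.

- Droplets or beads call for more polymer.
- Wet, fused fibers need less flow or more distance.
- A skinning tip needs faster feed (try 3 to 10 mL/h) or a less volatile cosolvent.

At the best concentration, step up the flow and record the stable voltage range at each rate, noting humidity. Your window gives dry, uniform fibers for 20 minutes without wiping. Choose its middle and confirm it another day.

If output matters and microfibers will do, briefly test beyond the first unstable rates. Ethyl cellulose in aqueous ethanol can steady again at 100 to 150 mL/h, though your polymer may not.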